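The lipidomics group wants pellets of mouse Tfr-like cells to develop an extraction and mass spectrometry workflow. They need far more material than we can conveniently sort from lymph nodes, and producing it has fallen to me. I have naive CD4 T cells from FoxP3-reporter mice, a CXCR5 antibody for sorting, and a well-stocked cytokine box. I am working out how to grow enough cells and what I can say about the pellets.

A bulk extract averages everything in the tube, so identity matters most. I am tempted to expand Tregs in IL-2 and finish them in IL-6, IL-21 and anti-IL-2. However, added IL-2 keeps CXCR5 low, and that finishing mixture wears away FoxP3 induced in vitro. With a long-lived reporter, I could even collect cells that had already lost the protein.

TGF-β is sufficient to bring up both markers in activated cells, whose own IL-2 maintains FoxP3 without shutting off CXCR5. My plan has to preserve that balance.

First, I will coat flat-bottom 96-well plates with anti-CD3 and anti-CD28, both at 2 µg/mL. Each well gets 4×10⁴ naive cells in 200 µL complete RPMI. I will reach the required mass with extra plates, because packing in more cells would probably shift IL-2 levels.

Second, the medium will already contain TGF-β, anti-IFN-γ and anti-IL-4, and no other cytokine or blocker. I will titrate around 5 ng/mL TGF-β and 10 µg/mL per antibody. Postponing TGF-β until the next day would leave me almost without CXCR5.

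Third, my trial plate will carry gating controls without TGF-β, with IL-2, and with IL-6 plus IL-21. If the main culture skews towards FoxP3 alone, I will suspect surplus IL-2 or late TGF-β. If it skews towards CXCR5 alone, I will suspect an IL-2 shortage.

Fourth, I will wait 3.5 days without replating and then sort. I hope for upwards of 40% double-positives, but will size production from my own pilot, since only one laboratory's cultures support that number.

Fifth, I will reserve cells to confirm FoxP3 protein, high Bcl6 and PD-1, low CD25, GITR and c-Maf expression, and suppression of Tfh-driven switching to IgG1.

Finally, I will label the pellets as culture-derived. Matching markers and function does not establish matching lipids, so any claim about natural Tfr cells will need a freshly isolated reference sample.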